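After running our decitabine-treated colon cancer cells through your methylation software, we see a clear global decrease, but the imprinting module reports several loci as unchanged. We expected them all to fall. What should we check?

Look first at the untreated values for those loci. Colon cancer lines often have abnormal imprints through methylation loss or loss of one allele, and a region already near zero has nowhere to fall. Report those as uninformative.

If they start methylated, compare the raw values with the rule for calling a change. A 30% relative loss takes a 90% site to 63%, but a 50% imprint only to 35%, which could miss a 20-point cutoff or remain within a normal range. Compare each locus's treated-to-control ratio with the global ratio. If they match, it responded like everything else.

Next, inspect individual CpGs. Sparse data can prevent a significant call, and a wide window can dilute a real drop. Confirm the genome build and rescore within the known DMR, using the same sites in both groups, with at least 10 reads each or several good array probes. If few sites qualify, check gaps between annotated intervals and 1 to 2 kb either side, since catalogued boundaries can miss part of a DMR. Include adjoining CpGs only if they look imprinted in normal tissue (near 50%, ideally on one allele), because decitabine lowers nonimprinted methylation too.

If well-measured loci still hold steady, the retention may be real, since regions differ in how readily they lose and regain methylation. Confirm by pyrosequencing or bisulfite amplicon sequencing, including a locus that responded. For stronger depletion, try 0.1 to 1 µM decitabine for 72 hours and harvest promptly. Add fresh drug daily because it is unstable, and keep the cells subconfluent. It needs DNA replication, so a dose that arrests growth can demethylate less.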